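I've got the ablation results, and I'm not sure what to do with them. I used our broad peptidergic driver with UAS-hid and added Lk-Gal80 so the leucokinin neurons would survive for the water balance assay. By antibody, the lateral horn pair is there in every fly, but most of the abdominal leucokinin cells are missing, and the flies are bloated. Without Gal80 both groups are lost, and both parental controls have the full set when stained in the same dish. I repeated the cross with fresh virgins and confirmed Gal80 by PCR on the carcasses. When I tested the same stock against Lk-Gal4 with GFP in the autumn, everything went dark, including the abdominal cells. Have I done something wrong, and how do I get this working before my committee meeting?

Your controls argue against a mistake. My best bet is timing: the broad driver probably turns on in the abdominal cells before Lk-Gal80 does, so hid kills them before they're protected. Your autumn test would miss this, because Gal4 and Gal80 shared a promoter, and GFP can fade whereas death is permanent. Alternatively, the broad driver may simply overwhelm Gal80 there, even though Lk-Gal4 didn't.

To distinguish these, replace hid with UAS-nuclear GFP, keep Lk-Gal80, and stain for leucokinin. GFP-negative abdominal cells in adults point to timing, while green ones point to insufficient Gal80. In that case, add a second copy or a Gal80 from another gene those cells express, such as Dh44, whose promoter may supply more there. Test it against your broad driver and check what else it spares, since the brain's Dh44 cells also affect water balance.

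Start adding tub-Gal80ts now. Raise the flies at 18°C, then shift young adults to 29 or 30°C for five to seven days, alongside shifted parental controls and unshifted siblings. Check by staining that the leucokinin cells survive and your targets die, since adult neurons can resist hid and may need reaper too. If killing is poor, use adult-restricted Kir2.1 silencing.

Generations take about 19 days at 18°C, so build stocks at 25°C and aim to have the GFP result for your committee. Show them the bloating too: it fits the abdominal cells' role in fluid balance, though other lost peptidergic cells could contribute.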